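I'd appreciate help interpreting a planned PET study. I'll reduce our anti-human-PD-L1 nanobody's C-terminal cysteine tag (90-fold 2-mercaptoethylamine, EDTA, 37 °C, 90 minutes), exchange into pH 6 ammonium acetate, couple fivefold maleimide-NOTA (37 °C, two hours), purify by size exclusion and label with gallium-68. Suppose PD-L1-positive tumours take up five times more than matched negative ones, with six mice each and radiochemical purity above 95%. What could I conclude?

My first thought is that mild 2-mercaptoethylamine reduction comes from IgG chemistry, where it relies on exposed hinge disulfides opening while buried domain disulfides survive. Does a nanobody offer the same contrast? Its terminal cysteine is exposed, and its conserved disulfide is buried in a typically stable fold, so at 37 °C it should. An extra, exposed loop disulfide could be vulnerable, but nothing here indicates one, and extensive damage would erase targeting rather than create a fivefold preference. Maleimide coupling remains thiol-selective at pH 6, and NOTA suits gallium.

I also wonder whether perfusion or leakiness could explain the contrast. Matched tumours would need to differ severalfold in nonspecific retention of a small, rapidly cleared protein, which is unlikely. A radiochemical impurity below 5% likewise has no evident reason to favour positive tumours.

I would conclude that the labelled nanobody retains binding and shows PD-L1-dependent uptake in vivo, distinguishing positive from negative tumours in this model. Blocking with unlabelled nanobody would strengthen that reading. The ratio does not mean five times more PD-L1, and unless the nanobody also binds mouse PD-L1, these mice will not reveal the target-specific uptake expected in normal human tissues.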